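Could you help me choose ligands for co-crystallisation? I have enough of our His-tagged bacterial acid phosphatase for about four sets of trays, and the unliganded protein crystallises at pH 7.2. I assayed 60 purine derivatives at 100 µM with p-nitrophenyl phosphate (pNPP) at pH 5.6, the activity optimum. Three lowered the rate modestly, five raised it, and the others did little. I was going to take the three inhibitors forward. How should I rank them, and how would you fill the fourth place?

Reopen the shortlist first. Inhibition can be weak or hidden at the acidic optimum, and a compound that stimulates there can inhibit at pH 8. Your best ligand could be among the 57 you set aside.

1. Retest all 60 in 50 mM acetate at pH 5.6 and in phosphate-free buffers at pH 8 and your crystallisation pH of 7.2. Include 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 throughout.
2. Start with 15 nM enzyme and 1 mM pNPP, and establish linear time courses. If a condition is slow, add time or enzyme.
3. Use 100 µM compound, adding 1 mM for potentially weak ligands that stay soluble.
4. Stop timed 60 µL samples in 100 µL of 3 M NaOH, because nitrophenol colour depends on pH. Read at 405 nm, subtract enzyme-free blanks, and divide each rate by the vehicle rate at that pH.
5. Retain anything that reproducibly inhibits beyond control scatter at any pH, and note which. Never average across pH values.
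6. Give stimulators a dose series across pH. Check tag-free protein and run size-exclusion chromatography too, since a tag can alter assembly and ligand response.
7. Vary substrate (S) and inhibitor (I) at the inhibitory pH. Compare v = Vmax·S/[Km(1 + I/Ki) + S] with other inhibition models. Measure Km at each pH, since a shift alone changes percentage inhibition, and confirm in a second buffer.

Then fill your four places, favouring confirmed inhibitors with low Ki at pH 7.2. For one that works only at pH 8, try trays near that pH.

Evidence for reversal is limited and its cause is unknown, so only the retest will show whether your compounds behave this way. Even good inhibition does not guarantee crystals.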